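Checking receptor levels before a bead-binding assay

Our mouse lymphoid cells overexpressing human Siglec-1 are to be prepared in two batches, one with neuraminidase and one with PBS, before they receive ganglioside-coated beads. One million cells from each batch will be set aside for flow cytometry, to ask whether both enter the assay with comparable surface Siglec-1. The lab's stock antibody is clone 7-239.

The natural first move is to compare the batches with the stock antibody. However, surface sialic acids hinder 7-239 on this line, presumably by engaging the ligand site on the same cell. Digested cells therefore stain more brightly even at equal receptor levels.

1. Wash both batches three times in PBS to clear the medium.
2. Incubate one with 0.4 U/ml Clostridium perfringens neuraminidase and the other with PBS for 1 hour at 37 °C and 700 rpm, so that only the enzyme differs.
3. Look for reduced MAL-II lectin staining, which shows that sialic acids were removed.
4. Stain each batch with clone 7D2 for 30 minutes at 4 °C. This is the essential step, because digestion shifts 7D2 much less.
5. Run any 7-239 stain in separate tubes to prevent interference.
6. Compare background-corrected 7D2 medians. A slight increase may represent readier binding or additional receptor.

Accept the batches as roughly matched when their 7D2 signals are close, even if 7-239 is clearly brighter after digestion.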